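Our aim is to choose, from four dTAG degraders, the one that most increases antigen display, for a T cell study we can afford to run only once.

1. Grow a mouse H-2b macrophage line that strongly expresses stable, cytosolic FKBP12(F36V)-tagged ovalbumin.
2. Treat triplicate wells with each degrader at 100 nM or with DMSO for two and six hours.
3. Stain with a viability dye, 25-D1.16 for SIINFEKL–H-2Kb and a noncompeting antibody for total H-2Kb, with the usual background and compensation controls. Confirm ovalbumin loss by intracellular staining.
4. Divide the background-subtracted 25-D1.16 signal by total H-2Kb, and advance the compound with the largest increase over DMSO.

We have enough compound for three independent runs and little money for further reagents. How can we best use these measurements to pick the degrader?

A T cell responds to the SIINFEKL complexes it meets on a cell, so I want the ranking to follow their number as closely as possible. The 25-D1.16 signal reports that fairly directly, and the question is whether anything in the outline distorts it.

My first thought is that strong expression might already saturate presentation. But the protein is stable, so most of it is not being turned into peptide, and forcing it through the proteasome should release a substantial new supply. I expect room for an increase. Two and six hours also seem sensible, since they allow time for loading and transport while helping to separate an early burst from a lasting rise. A single concentration cannot reveal each compound's best possible performance, but it is a fair comparison if the T cell study will also use 100 nM. Dead cells and nonspecific binding are covered by the dye and background controls, and the noncompeting antibody removes my worry that one stain will block the other.

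The division in step four is where I hesitate. Total H-2Kb is not a neutral loading control, because it can respond to treatment, and the ratio measures the share of molecules carrying SIINFEKL. Suppose one compound doubled the specific signal and raised total H-2Kb by half, while another raised the specific signal by half and left the total alone. The ratio would favour the second, although the first gives T cells more to recognise. A compound that lowered total H-2Kb could even win without adding any complexes. Total levels may well barely move in six hours, but then dividing changes little and can add noise. I am confident that the undivided signal better matches your aim, and it costs nothing extra.

I would therefore run the three experiments as planned and rank on background-subtracted 25-D1.16 fluorescence in live cells, relative to the same run's DMSO. Average the triplicates within each run, and read total H-2Kb and ovalbumin loss alongside as explanations of the result. Decide beforehand which time point better matches the T cell study, probably six hours, and advance the compound with the largest average increase at that time across the three runs.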